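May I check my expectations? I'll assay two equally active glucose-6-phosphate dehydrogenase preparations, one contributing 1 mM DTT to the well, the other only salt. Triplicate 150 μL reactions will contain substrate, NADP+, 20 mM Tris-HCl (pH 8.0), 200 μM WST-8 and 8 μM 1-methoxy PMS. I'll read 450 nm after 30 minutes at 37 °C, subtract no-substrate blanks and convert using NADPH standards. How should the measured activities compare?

Your 450 nm reading measures WST-8 formazan, whatever supplied the electrons to make it. NADPH is the intended donor, but DTT also reduces this system, readily so with 1-methoxy PMS present at pH 8 and 37 °C. A well containing DTT would turn orange even with no active enzyme in it.

The no-substrate blank might seem to take care of this, provided it contains the same enzyme preparation. However, subtraction only works if the background and the enzyme signal add independently, with dye to spare. Each well has 150 nmol of DTT, a two-electron donor, and only 30 nmol of WST-8, a two-electron acceptor. That is a fivefold excess, and the mediator recycles, so its low concentration sets no cap on the amount reduced. Over 30 minutes I would expect DTT to consume much or all of the dye in both reaction and blank. Full conversion would give an absorbance of roughly 2.5 to 3 in a standard 96-well plate, where many readers also lose accuracy. NADPH made by the enzyme would then have little dye left to reduce, and standards prepared without DTT would not correct for that.

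The measured activities are therefore unlikely to match. The salt-only preparation should read normally, while the DTT preparation should give intensely coloured reactions and blanks, with a much lower, possibly zero or slightly negative, activity after subtraction. If your blanks omitted the enzyme preparation, and hence the DTT, it would instead look falsely high. Remove the DTT by desalting both preparations into the same buffer and confirm that the blanks stay pale, or omit the dye and mediator and follow NADPH directly at 340 nm, where 1 mM DTT interferes very little.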